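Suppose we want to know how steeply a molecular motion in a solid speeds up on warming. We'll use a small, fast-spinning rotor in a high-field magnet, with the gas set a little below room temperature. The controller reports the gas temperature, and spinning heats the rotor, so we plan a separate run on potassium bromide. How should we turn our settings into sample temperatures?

That salt offers two thermometers, the bromine-79 T1 and the chemical shift, and you should read both. With a 1.3 mm probe at 700 MHz and settings of 263–283 K, they can sit about 10 K apart. T1 can cover half again as many degrees as the shift while matching the controller's change, so following the controller proves little. Laboratories differ in what they find, and on any probe this is a risk to test.

Choose three settings, let each equilibrate, and take the two readings consecutively, at slow and working speeds. Tie the shift to a temperature known independently of T1, and revisit your first setting to look for drift. Then ask two questions. Do the temperatures agree? Do the spans agree? Two yeses let you keep your calibration.

Otherwise, review your referencing and fits, and run neat methanol under the same conditions. In kelvin, T = 409.0 − 36.54Δ − 21.85Δ², where Δ is its peak separation in ppm. Make the span it supports your working choice and report the mismatch. When no two agree, report your slope's range across all three scales.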